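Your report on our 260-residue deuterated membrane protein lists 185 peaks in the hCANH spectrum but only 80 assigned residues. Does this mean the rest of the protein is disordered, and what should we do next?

No, those numbers do not show that the rest is disordered. The hCANH uses cross-polarization, which detects relatively rigid residues, at about one peak each. Your 185 peaks therefore suggest that roughly 70% of the protein is ordered enough to see, provided few are artifacts or duplicates. About 105 peaks are visible but not yet placed in the sequence, usually because their shifts are ambiguous or their partners are missing in the less sensitive linking experiments. At this size, the six standard 3Ds can leave most residues unassigned even with sharp lines, since amides overlap and carbon shifts match several neighbors.

Only the other 75 or so residues, fewer after subtracting prolines, are unaccounted for. They could be overlapped, mobile or structurally heterogeneous. They could also still carry amide deuterons, since protected membrane segments often fail to back-exchange after expression in D2O.

I would first go through the unassigned peaks in the existing linking spectra, which costs no instrument time. If most have several possible neighbors, record one complete extra pair, allowing roughly one to two weeks if sensitivity is good. Nonuniformly sampled 4D hCOCANH and hcoCACONH base each link on a CA and CO known to belong together. Alternatively, 3D hNcocaNH and hNcacoNH link amides through nitrogen. If most peaks have no partner, reoptimize the transfers and put the time into the weakest linking and CB experiments. Check that the 2D fingerprint is unchanged first, then rerun the assignment with the secure residues fixed. Once coverage levels off, verify and extend by hand, since further spectra may add little. Selective labeling of two or three amino acid types is the fallback for extra anchors.

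Meanwhile, map the 80 assignments onto the predicted topology. Gaps concentrated in transmembrane segments suggest overlap or incomplete exchange. The latter can be addressed by refolding in H2O, if your protein allows it, or expressing in H2O with deuterated nutrients. Gaps in loops and termini are more suggestive of motion, which an INEPT-based spectrum can test in a few hours. Sharp peaks at random-coil positions would be positive evidence of disorder, although an empty spectrum would not exclude slower motion or static disorder.

For now, describe the remaining residues as unassigned, and restrict structural conclusions to the assigned stretches.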